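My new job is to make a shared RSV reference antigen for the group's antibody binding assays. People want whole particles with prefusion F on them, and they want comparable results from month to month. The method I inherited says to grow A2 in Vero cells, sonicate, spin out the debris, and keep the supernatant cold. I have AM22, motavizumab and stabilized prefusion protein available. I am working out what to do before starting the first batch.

I will collect the virus gently at a measured time point and fix it while it is fresh. Leaving it untreated sounds safer for the epitopes, but F refolds by itself and never returns. Sonicated stock may already be poor, and after three days at 4 °C I should expect almost no prefusion F.

First, I need a measurement that distinguishes shape from amount. My sandwich ELISA must use a capture antibody that obstructs neither detector. I will titrate virus and stabilized protein together and choose a linear-range absorbance for each detector. The standard concentration there, multiplied by the sample's dilution factor there, gives a concentration. Dividing the AM22 figure by the motavizumab figure gives the relative prefusion level.

Next, I will let that ratio set the harvest time, beginning near 60 hours after infection. I will scrape, clarify cold and assay straight away, with no sonication. Anyone wanting unfixed particles must use them that day.

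The rest goes directly into a formaldehyde series for 12–24 hours at room temperature, beside an untreated control. I will bracket 0.016–0.18% and include 0.05%. Around 0.01% is likely too weak to stop decay, and around 0.27% is likely to wipe out both signals. Those boundaries come from a single laboratory, so I will take the middle of whichever range gives me a high ratio with total F retained. My labels must distinguish formaldehyde from formalin percentages.

Afterward, I will dialyze into 550 mM sodium chloride, because low salt may encourage refolding, and store aliquots at −80 °C. Inactivation needs its own test, as binding cannot establish it.

Finally, I will follow fresh, aged and fixed samples across the storage period. A fall in AM22 alone means conformational loss, provided it still detects the standard. A fall in both sends me looking for overfixation, lost antigen or failed capture.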